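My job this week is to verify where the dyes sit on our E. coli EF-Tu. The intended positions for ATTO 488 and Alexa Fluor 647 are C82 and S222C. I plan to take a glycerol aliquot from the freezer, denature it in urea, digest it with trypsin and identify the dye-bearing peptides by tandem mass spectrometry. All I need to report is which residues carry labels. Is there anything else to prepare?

The freezer makes me pause, because this is the construct that can reportedly pick up a population at a FRET efficiency of about 0.9 to 1 after thawing, even when flash-frozen in glycerol. The evidence is slim, but if I were counting open and closed single molecules, I could mistake that population for closed protein. I'd then want freshly labeled material, and I'd accept a thawed tube only if its GDP histogram matched a never-frozen one.

Here, though, I'm going to unfold the protein and cut it into peptides. My answer comes from peptide and fragment masses, which show where each dye is covalently attached. How near the two dyes were in the folded molecule has no part in that assignment. A fresh GDP histogram wouldn't help me locate a label, and a new labeling reaction wouldn't be the batch I was asked to verify.

I'll thaw the existing aliquot, run the usual digest and search with both dye adducts as variable cysteine modifications.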